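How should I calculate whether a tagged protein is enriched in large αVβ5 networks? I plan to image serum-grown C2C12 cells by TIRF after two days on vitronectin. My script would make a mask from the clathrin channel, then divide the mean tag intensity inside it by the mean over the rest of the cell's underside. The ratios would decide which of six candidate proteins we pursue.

Only about one-fifth of the area of these networks contains clathrin. Your script would therefore put most of each network into the denominator, while admitting ordinary coated pits to the numerator. A true network protein could score poorly, and an endocytic protein could top your ranking.

Build the mask from αV and stonin1 instead. Keep interconnected structures without vinculin, and reject separate plaques and retraction fibers by shape, since they contain stonin1 too. After background subtraction, divide the mean tag intensity within that mask by the mean in adhesion-free membrane of the same cell. Measure clathrin separately, as its positive area within the mask divided by the whole mask area.

You also need networks to be present. Two days on vitronectin risks being too soon, as they are expected there by about day ten, though they may arrive earlier. Fibrillar collagen I gives them in one to three days. Grow the cells on a very thin collagen layer, fix at 72 hours, and rank your six candidates with the new mask.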